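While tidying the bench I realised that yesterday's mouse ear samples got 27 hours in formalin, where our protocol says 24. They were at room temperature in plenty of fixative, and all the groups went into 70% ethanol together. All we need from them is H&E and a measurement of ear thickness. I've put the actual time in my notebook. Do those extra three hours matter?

No, those three hours will make no meaningful difference to either H&E or ear thickness. Fixation for 24 to 48 hours is routine for this kind of work, and all your groups had the same time, so the comparison is sound. Your notebook entry covers it, and you can process them as usual.

When you embed, stand the ears on edge so they are cut perpendicular to the surface, because oblique sections exaggerate thickness.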